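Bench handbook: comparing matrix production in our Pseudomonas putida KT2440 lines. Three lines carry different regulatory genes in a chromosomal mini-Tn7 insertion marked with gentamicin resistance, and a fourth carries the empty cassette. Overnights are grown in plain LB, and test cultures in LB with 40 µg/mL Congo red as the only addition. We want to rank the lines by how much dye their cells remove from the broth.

Gentamicin can precipitate Congo red when the two share a liquid medium, and the pelleted dye then counts as bound. Here, neither the overnights nor the test cultures contain the drug. A resistance gene alone cannot cause this problem, so run the assay as usual.

1. Start all four lines at OD600 0.05, so that unequal inocula do not bias the ranking.
2. Prepare cell-free dye medium to show how much dye is available. Grow each line without dye as well, to reveal growth differences and background color.
3. Incubate all tubes together without shaking, so that samples and controls experience the same conditions.
4. Break up pellicles and centrifuge at 14,000 × g for five minutes to remove cells and bound dye. Read the supernatants at 490 nm against plain LB.
5. Calculate percent bound as 100 × [1 − (S − B)/C], where S is the sample, B its dye-free culture, and C the cell-free medium.
6. Compare each line with the empty-cassette control. Normalize to biomass if growth differs, because more cells can hold more dye.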